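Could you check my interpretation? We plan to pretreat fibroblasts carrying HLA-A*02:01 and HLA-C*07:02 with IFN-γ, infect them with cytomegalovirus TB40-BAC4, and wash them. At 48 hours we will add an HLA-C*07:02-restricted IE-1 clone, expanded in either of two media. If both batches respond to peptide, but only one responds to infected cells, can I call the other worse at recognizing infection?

You are counting on infected cells to display an antigen, and such expectations can come from an unusual reference stock. An inbred fly stock, for instance, can hatch so poorly that using it as the standard hides a mutant's defect.

For that trouble to arise here, presentation would have to depend on a laboratory strain's peculiarity. HLA-A*02:01-restricted pp65 recognition probably benefits from AD169's abundant pp65, and can vanish with TB40-BAC4 at 48 hours, even with IFN-γ and without the evasion proteins US2, US3 and US6. Reports conflict, so pp65 users should pilot timing, dose and effectors.

Your clone, however, sees IE-1 on HLA-C*07:02, which largely resists the remaining US11 and works under these conditions. Your responding batch would confirm that antigen was displayed. Go ahead, and conclude that the other batch recognizes these targets less well.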